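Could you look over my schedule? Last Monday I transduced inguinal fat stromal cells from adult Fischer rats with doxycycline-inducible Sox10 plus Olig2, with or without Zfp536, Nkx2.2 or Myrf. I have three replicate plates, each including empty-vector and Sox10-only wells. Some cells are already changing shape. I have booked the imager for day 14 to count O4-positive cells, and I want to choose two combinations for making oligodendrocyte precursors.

Move the booking to weeks four and six, and make myelin-associated glycoprotein (MAG) your ranking stain. Converted cells first emerge at three to four weeks. On day 14 you would largely be measuring Sox10, which by itself drives O4 and division in flat, unconverted cells. MAG starts out absent and comes on early in this conversion, whereas MBP, MOG, CNPase and O1 are detectable before treatment.

Keep doxycycline in serum-free medium with EGF, bFGF and PDGF-AA. At each endpoint, fix a plate for ten minutes in 4% paraformaldehyde, stain MAG and nuclei, and scan entire wells. Threshold against empty vector, and confirm that neither control is widely positive.

Your score is 100 × small-bodied, branched, MAG-positive cells / intact nuclei, set against Sox10 alone. Record colonies and the Sox10-positive fraction, since outgrowth can raise that score.

Only one laboratory's work supports this, so use the third plate to check your winners for endogenous Olig2, the Schwann markers periaxin and myelin protein zero, and stability after two weeks without doxycycline.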